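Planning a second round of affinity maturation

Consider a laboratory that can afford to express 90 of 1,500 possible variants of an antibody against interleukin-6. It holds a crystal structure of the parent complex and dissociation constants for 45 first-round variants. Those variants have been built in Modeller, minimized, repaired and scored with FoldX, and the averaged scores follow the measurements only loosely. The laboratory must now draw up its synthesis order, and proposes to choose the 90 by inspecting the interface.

Rebuild the measured variants in Rosetta before choosing anything. A weak correlation reflects the model builder and the score jointly, however close the template. Errors common to every model can survive minimization and averaging, and side-chain repair never moves the backbone. Changing builders can as much as double the correlation, although the evidence is narrow.

Make about 20 models per variant with each builder, holding template and minimization constant. Correlate mean scores with ΔG = RT ln Kd. Confirm the better pairing on withheld variants, then use it to select a diverse 90.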